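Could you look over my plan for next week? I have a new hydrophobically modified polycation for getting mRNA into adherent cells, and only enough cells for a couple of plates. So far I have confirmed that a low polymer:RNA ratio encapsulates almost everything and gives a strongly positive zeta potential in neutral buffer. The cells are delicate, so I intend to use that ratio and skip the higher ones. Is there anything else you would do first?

Keep the higher ratios, and measure size before spending any cells. With this class of carrier, low ratios can form aggregates despite excellent encapsulation and more than +40 mV. They can then transfect harder and kill more cells than much higher ratios, probably by settling.

1. On day one, make your intended ratio and approximately two, four and eight times the minimum for full binding. Measure diameters after the planned complexation period, ideally in medium as well.
2. If any reach micron size, prepare the identical composition at around pH 5.4 and measure again.
3. Use the first plate for viability and expression at one RNA dose, including both pH versions, buffer alone and polymer alone. If the acidic version is smaller and safer, aggregation is probably contributing.
4. Use the second plate to compare dispersed, tolerated candidates by the biological effect you need. Favor extra polymer over acid initially, as acid may lower activity.

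No universal cutoff has been established, and delicate cells may also suffer from unbound polymer, so let those plates set your limits.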